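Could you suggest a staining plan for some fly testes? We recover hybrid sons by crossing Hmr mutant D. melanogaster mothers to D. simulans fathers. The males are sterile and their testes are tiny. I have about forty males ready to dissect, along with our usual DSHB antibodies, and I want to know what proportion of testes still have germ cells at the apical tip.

Most people would reach for the DSHB rat anti-Vasa and count dark tips as empty. However, that monoclonal detects melanogaster Vasa and misses the simulans protein. In hybrid ovaries, simulans Vasa is the only form found from the germarium through stage 3, so occupied germaria can look vacant. That rests on a single cross, and testes need their own check, which I would build in as follows.

First, choose a rabbit anti-Vasa and verify that it labels early germ cells in testes of each pure species. Apply it to the hybrids together with the monoclonal, adjusting the gain on hybrid tips in case they are dim.

Score occupancy from the rabbit channel. The share of rabbit-positive tips lacking rat signal tells you whether males have the same problem. A glowing melanogaster control cannot answer that.

Next, examine apparently empty tips using alpha-spectrin for spectrosomes and fusomes, with Traffic jam to identify somatic cyst cells. Finally, give occupied testes as a fraction of all those examined, specifying the antibody and any exclusions.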